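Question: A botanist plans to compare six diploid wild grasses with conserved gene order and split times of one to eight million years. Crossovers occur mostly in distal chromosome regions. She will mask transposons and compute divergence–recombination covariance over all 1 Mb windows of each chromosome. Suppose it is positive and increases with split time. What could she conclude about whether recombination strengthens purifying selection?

Model answer: Her statistic merges regions with very different properties. Where components move in contrary directions, their combination shows only what remains after subtraction. Thus a shape index for fungal pellets can miss their growing roundness because their outlines become ragged at the same time.

Here the components are the distal regions and the interior. Faster distal substitution, perhaps from GC-biased gene conversion, could outweigh a negative relationship further in. She could infer a positive net association between substitution and recombination, provided ancestral diversity does not explain it, but could not reject stronger purifying selection.

In great apes, cutting away the ends can reverse just such a trend: the middle half's covariance is then negative, and more so for older splits. Support from other laboratories is mixed, and grasses may differ. She should check for a distal upturn in divergence and, if it is present, reanalyse the middle half with several alternative boundaries. A consistently negative, declining covariance would be compatible with purifying selection, and should be reported separately from the whole-chromosome result.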